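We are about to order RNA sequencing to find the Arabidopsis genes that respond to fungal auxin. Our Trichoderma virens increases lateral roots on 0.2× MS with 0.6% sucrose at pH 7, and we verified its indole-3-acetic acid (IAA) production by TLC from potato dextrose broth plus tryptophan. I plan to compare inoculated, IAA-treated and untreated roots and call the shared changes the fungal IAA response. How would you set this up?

Your IAA evidence comes from potato dextrose broth, but your RNA will come from dilute MS. A proven producer can stimulate branching on that medium without making detectable IAA in it, even when fed tryptophan. Your shared genes could then merely reflect lateral root formation. Settle this before ordering libraries.

1. Start parallel cultures in broth and in your exact plate recipe minus agar. This comparison matters most. At 48 hours, split each into fresh medium with or without 10 mM tryptophan and allow another 48 hours. Carry along sterile blanks and an IAA spike for recovery.

2. Adjust 30 mL of each filtrate to pH 3 and partition into 15 mL of ethyl acetate, protected from light. Evaporate and take up in 50 µL.

3. Load 5 µL on silica next to indole standards. Develop in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1), apply van Urk and Salkowski spray (1:3), and give it seven minutes at 90°C.

4. Score probable IAA only where position and colour match and tryptophan intensifies the spot. Your species can make something in MS that runs with IAA but stains differently and fades with tryptophan.

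5. Put every extract on DR5::GUS seedlings for 24 hours and read leaves and roots against solvent and IAA controls. Use extracts, because the live fungus can dampen this reporter in primary root tips even as branching rises.

If the MS extract passes without added tryptophan, as on your plates, keep your three treatments and call the overlap candidate IAA responses. If only broth passes, drop that label and add a divided-plate treatment for volatiles, with a carbon dioxide control. Either way, sequence independent plates as replicates. Mass spectrometry of co-culture medium is worthwhile too, since these qualitative assays cannot exclude traces or production triggered by roots.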